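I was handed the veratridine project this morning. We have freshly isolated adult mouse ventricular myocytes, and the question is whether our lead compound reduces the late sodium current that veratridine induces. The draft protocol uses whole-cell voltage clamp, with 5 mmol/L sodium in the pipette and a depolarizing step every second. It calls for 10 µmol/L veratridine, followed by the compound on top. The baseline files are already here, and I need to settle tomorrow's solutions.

A few persistently open sodium channels can upset a whole myocyte when its voltage is free and sodium builds up from beat to beat. If I were imaging intact, paced cells, I would therefore titrate from about 20 nmol/L against unpaced transients. Here, though, the amplifier sets the voltage and the pipette dialyzes sodium, so that amplification is absent. I need enough modified channels to give a measurable current. I will keep 10 µmol/L, let the response settle, and compare late current before, during, and after the compound in each cell.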